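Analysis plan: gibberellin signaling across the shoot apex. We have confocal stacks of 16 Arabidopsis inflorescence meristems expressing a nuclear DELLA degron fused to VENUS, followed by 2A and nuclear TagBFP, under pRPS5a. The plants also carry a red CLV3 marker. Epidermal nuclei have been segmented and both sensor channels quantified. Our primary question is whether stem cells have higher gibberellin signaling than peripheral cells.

The comparison requires a nondegradable line. Even without a degron, pRPS5a-driven VENUS-2A-TagBFP gives a lower ratio at the meristem center, for unknown reasons, so raw ratios can overstate stem-cell signaling.

We will grow a degron-free line with matching promoter, fluorophores, linker and localization, confirm its meristem expression, and image it alongside the sensor under identical conditions. We will calculate R = VENUS/TagBFP per epidermal nucleus and align apices by CLV3 and primordium position.

For the primary test, each plant contributes one center/periphery ratio of uncorrected R. We will divide the sensor mean by the control mean and bootstrap plants from both lines. Only a confidence interval convincingly below one will support higher central signaling.

For maps, each control will be divided by its peripheral median, and matched positions averaged to give B(x). We will display R/B(x) beside this baseline. This correction is unvalidated and assumes the same multiplicative bias in both lines.

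We will check that gibberellin lowers only the sensor ratio. If no usable control is obtained, any central dip will be reported without interpretation.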